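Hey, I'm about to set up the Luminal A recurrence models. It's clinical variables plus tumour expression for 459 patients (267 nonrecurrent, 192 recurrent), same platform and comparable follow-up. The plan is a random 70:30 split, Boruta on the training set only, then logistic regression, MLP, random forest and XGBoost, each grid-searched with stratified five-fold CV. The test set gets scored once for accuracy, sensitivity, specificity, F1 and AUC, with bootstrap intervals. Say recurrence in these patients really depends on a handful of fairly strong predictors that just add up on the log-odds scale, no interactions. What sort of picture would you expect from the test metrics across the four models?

It helps to start with what these methods were built for. Logistic regression suits independent patients, a modest number of predictors and additive effects on the log-odds, which is what you're supposing. Forests, boosting and MLPs gain their advantage when there are thresholds or interactions and enough data to learn them. Here they have no extra structure to find, and must approximate a simple relationship from about 321 training patients.

Class imbalance could favour nonrecurrence, since default thresholds work best with reasonably balanced classes. But 58:42 is mild, and roughly 134 training recurrences are plenty for a handful of strong predictors. Sensitivity may sit somewhat below specificity at a 0.5 cutoff, while AUC should be essentially unaffected. I wouldn't resample.

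Boruta might also retain correlated or chance genes, and running it before cross-validation makes the tuning scores optimistic. However, strong main effects should survive selection, a few passengers cost little with a tuned logistic penalty, and your untouched test set remains a fair assessment.

I'd expect all four models to perform well and similarly, with logistic regression at or near the top. A regularized MLP should be close, with random forest and XGBoost level or behind by roughly 0.01 to 0.04 AUC. Your test set will hold about 138 patients, including around 58 recurrences, so rough 95% intervals would be ±0.06 to 0.08 for AUC and ±0.11 for sensitivity. Those intervals will overlap heavily, and the winner may change between accuracy, F1 and AUC. Paired bootstrap differences will probably show no convincing gain from the complex models, making logistic regression the sensible one to keep.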